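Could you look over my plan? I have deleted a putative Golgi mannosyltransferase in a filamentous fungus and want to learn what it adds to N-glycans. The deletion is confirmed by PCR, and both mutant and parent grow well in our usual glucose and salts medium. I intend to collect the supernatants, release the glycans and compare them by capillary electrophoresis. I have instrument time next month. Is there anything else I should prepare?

Add at least one complex medium. A deletion can only remove what the parent is making, and some transferases contribute nothing detectable in minimal medium. *Aspergillus fumigatus*, for example, makes detectable Och1-dependent glycans in Sabouraud broth, yet resembles its och1 mutant in minimal medium. That evidence is narrow, so pilot several media for your fungus.

1. Complement the mutant with the gene under a constitutive promoter such as *gpdA*.
2. Grow all three strains in your usual medium and in Sabouraud, plus any other candidates. Use one batch of each, and process uninoculated blanks to identify background.
3. Profile total secreted protein against Man5GlcNAc2 to Man9GlcNAc2 standards, looking well beyond Man9.
4. Accept peaks that occur in the parent, are missing from mutant and blank, and return with complementation. Confirm them by mass spectrometry and mannosidase digestion.

If only the constitutive strain has extra peaks, the enzyme works but probably is not induced, so try further media. If all three match, check expression and consider redundant enzymes.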